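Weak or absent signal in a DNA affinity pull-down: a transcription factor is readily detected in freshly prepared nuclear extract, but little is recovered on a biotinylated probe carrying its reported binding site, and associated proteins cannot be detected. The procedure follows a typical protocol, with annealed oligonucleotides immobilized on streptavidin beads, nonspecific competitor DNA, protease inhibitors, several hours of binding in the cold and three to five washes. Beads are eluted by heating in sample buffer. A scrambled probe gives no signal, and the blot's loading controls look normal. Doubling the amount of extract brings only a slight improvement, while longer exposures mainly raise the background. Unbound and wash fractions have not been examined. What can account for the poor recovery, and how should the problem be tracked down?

The likeliest explanation is weak binding or loss during washing, although the small gain from extra extract also suggests limiting probe. Blot equivalent proportions of input, unbound, washes and eluate, alongside extract held cold without beads.

If the factor remains unbound, check annealing and immobilization, use 50 to 100 pmol of probe with tandem sites, reduce competitor and lower salt to 50 to 100 mM. Zinc fingers need EDTA-free buffer, and some factors need stimulation or a partner.

If it appears in the washes, use three brief, low-salt washes.

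If it disappears overall, suspect degradation. Bind for 30 to 60 minutes and try 20 µg/mL MG132 in the extract and binding buffer, since standard cocktails inhibit the proteasome poorly.

Should recovery stay poor, verify the site by gel shift. Pursue associated proteins only once the factor is recovered well. If they remain absent, try another site arrangement, since some partners prefer a factor bound as a dimer.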